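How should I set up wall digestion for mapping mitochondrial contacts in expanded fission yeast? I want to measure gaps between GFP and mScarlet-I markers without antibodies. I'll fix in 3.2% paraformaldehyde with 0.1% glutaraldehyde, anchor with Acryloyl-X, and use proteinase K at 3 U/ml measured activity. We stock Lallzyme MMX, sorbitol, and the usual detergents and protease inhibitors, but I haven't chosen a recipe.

Best answer. People often fear that mitochondria will fragment in response to a long wall digestion, but yours will already be fixed and unable to mount a stress response.

Think instead about using a crude enzyme mixture before a very light homogenization. It is natural to regard everything extra in such a mixture as a hazard. Yet when the later treatment is only just adequate, those extras may be part of the reason it works.

Lallzyme has some protease activity, and with two protein tags you'll be tempted to inhibit it. However, it appears to help break up the fixed cell enough for your small proteinase K dose to succeed. Add PMSF and cells expand incompletely or unevenly, so real gaps could go unresolved and be scored as contacts.

Leave the inhibitors on the shelf. Wash the fixed cells into citrate/phosphate buffer, pH 5.8, with 1.2 M sorbitol, and give them 100 mg/ml Lallzyme for two hours at 30°C, checking that dose for your lot. Use no detergent before or during this step, because Triton both costs signal itself and makes the tag vulnerable to Lallzyme. At gelation, include 0.05% fresh glutathione to mop up radicals. Look for a fivefold gain in cell width and nuclear diameter, and retitrate proteinase K whenever you alter the wall digestion, treating the two as one combined dose.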